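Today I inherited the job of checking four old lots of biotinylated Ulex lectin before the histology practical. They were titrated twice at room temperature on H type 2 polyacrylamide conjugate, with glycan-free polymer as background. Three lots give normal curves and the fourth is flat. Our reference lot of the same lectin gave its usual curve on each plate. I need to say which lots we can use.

Does that flat curve call for a second carrier? It would if I were claiming that a lectin cannot recognize a glycan, since an unsuitable presentation can hide a real ligand. But the reference lot is the same protein, and it bound this very conjugate on the same plates at the same temperature. The presentation works, so one carrier is enough.

I will subtract the polymer background, compare each curve with the reference and apply our normal acceptance limits. The fourth lot fails the activity check and gets replaced.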